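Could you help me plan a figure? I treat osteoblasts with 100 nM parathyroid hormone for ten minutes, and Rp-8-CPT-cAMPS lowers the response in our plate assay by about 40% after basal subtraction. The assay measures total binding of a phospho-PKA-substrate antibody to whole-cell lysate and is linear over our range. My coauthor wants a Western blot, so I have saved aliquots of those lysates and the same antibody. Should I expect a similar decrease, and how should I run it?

Yes, expect roughly the same decrease. Carrying an inhibitor's effect across assays is risky when one measures a downstream function, which may need so little active PKA that it stays maximal while bulk phosphorylation falls. Your plate assay already measures bulk phosphorylation, with the same antibody in the same lysates, so there is no difference in signaling reserve to allow for.

Load equal protein from the vehicle, hormone, antagonist-only and hormone-plus-antagonist samples, keeping each biological replicate on one membrane. Choose an exposure in the linear range, integrate the whole lane, and normalize to a total protein stain.

Subtract the matching basal value from each hormone lane. Then divide the increase with antagonist by the increase without it, and subtract that ratio from one. You should get something near 0.4, although individual bands may differ and denaturation can change how well the antibody sees some substrates.

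Show a representative blot beside the replicate values from both assays. This figure needs no additional concentration curves.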